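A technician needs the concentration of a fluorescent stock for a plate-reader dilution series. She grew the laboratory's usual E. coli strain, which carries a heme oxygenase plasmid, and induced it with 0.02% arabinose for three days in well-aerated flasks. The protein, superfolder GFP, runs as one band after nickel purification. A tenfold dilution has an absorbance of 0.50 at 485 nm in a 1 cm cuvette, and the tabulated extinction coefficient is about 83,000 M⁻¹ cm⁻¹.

Visible absorbance comes only from chains that have a chromophore. If these make up a fraction f of a total chain concentration c, the Beer-Lambert law gives A = εlfc, so c = A/(εlf).

The value of f needs attention when the cell must supply a separate pigment. With a biliverdin binder such as smURFP, strong induction can leave most chains empty, probably because synthesis outruns supply, whereas tenfold less inducer can fill most of them, exceeding one per dimer. For such a protein, one would titrate the inducer and measure f by intact-protein LC-MS.

This stock, however, is superfolder GFP. Each chain builds its chromophore from its own residues, needing only folding and oxygen. There is no pigment pool to exhaust, and the heme oxygenase plays no part. After days of aeration, the customary approximation of f near 1 is reasonable.

The ordinary calculation therefore applies. The cuvette contains 0.50/(83,000 × 1) M, or 6.0 µM, and the stock is about 60 µM. She can prepare her dilutions from that figure.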